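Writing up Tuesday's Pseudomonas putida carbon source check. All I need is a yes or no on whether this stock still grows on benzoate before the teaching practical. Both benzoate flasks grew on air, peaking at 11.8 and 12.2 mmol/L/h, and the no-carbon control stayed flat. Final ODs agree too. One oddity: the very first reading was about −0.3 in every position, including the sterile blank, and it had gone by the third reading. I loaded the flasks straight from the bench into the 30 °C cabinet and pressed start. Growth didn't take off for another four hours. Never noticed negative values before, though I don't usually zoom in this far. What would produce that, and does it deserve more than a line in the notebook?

Yes, your stock still grows on benzoate, and you can use it for the practical. Two flasks peaking within about 3% of each other, matching final ODs and a flat no-carbon control are all the evidence you need.

The negative reading almost certainly came from the flasks warming from bench temperature to 30 °C. The instrument calculates uptake from the change in oxygen signal while each flask is briefly sealed. Warming shifts both the headspace pressure and the sensor's response, and a slight upward drift gets reported as negative uptake. Its appearance in the sterile blank shows that it wasn't the cells, and it faded as you would expect once the temperature settled. Your earlier runs probably have the same dip, hidden by the scale of the plot.

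It ended hours before growth began, so one line is enough: "Initial reading about −0.3 mmol/L/h in all positions including sterile blank, gone by reading three, attributed to thermal equilibration; first two readings excluded."

There is no need to repeat anything. If the students will be recording their own curves and you want a tidier start, prewarm the medium or let the loaded flasks shake in the cabinet for about 30 minutes before measuring.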